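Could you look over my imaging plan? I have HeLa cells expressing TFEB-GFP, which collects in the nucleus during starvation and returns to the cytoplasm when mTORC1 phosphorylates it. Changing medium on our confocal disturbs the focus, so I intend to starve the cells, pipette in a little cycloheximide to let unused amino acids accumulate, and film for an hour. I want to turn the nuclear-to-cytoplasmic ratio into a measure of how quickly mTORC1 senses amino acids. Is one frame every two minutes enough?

The frame rate is reasonable, but change what you pipette. Cycloheximide stops replacement of NPRL2, a subunit of the GATOR1 complex that holds mTORC1 down during starvation. Tagged, overexpressed NPRL2 has a half-life near 15 minutes, so three quarters could be gone halfway through your movie. TFEB might then leave the nucleus because that restraint is failing.

1. Starve for 50 minutes in amino acid-free medium, with dialyzed serum if needed.
2. On the stage, add a warm, pH-neutral amino acid concentrate, including glutamine, to reach normal medium levels. This needs no medium exchange.
3. Give a neighboring well a mock addition, keeping serum and glucose equal, and film both.

If you must use cycloheximide, harvest parallel drug and vehicle wells at 0, 5, 10, 15 and 30 minutes for NPRL2, phospho-S6K and intracellular amino acids. Unless amino acids and signaling rise before NPRL2 drops, describe the movie only as a response to translation inhibition. Native NPRL2 may last longer, and its loss has not been shown to cause activation, so the size of the error is unknown.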